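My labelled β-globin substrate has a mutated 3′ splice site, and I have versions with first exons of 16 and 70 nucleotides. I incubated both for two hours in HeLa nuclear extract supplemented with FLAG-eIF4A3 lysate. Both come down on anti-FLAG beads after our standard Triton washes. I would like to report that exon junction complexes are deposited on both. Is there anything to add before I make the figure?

Repeat the pulldown with and without 1% Empigen BB in the binding buffer and all washes, and run parallel splicing reactions containing FLAG-Y14. Gentle washes let eIF4A3 retrieve splicing complexes it has only joined, and 16 nucleotides cannot accommodate deposition 20–24 nucleotides upstream of the junction.

Empigen breaks that association, whereas clamped eIF4A3–MAGOH–Y14 stays on without crosslinking, even when captured through the indirectly bound Y14. Expect the longer substrate to persist with both baits and the shorter to fall to tag-only levels. Claim deposition only where the signal survives.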